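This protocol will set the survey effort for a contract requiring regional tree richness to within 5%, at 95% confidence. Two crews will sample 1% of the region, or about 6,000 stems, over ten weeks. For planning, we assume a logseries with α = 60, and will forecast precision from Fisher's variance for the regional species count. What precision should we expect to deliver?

Comments. Effort is being chosen with a formula in which effort doesn't appear. If a precision forecast uses only the size of the thing to be estimated, it skips the cost of inferring that thing from a fraction, and will approve surveys that are far too small.

The planning values imply about 277 species seen, out of 553. Fisher's variance reaches a plateau at α ln 2, and forecasts a margin of ±13, or just over 2%. The contract would seem comfortably met, and you would promise something that the crews cannot supply.

For a 1% sample, the standard error is really about three to five times larger, with no failure of the logseries needed. Expect about ±49 species, or 9%, and plan again before signing.

1. For each candidate area a, with n stems, in a region of area A, calculate ω = aα/n, s = α ln(1 + a/ω) and S = α ln(1 + A/ω).
2. Let U = S − s, x = a/(a + ω) and X = A/(A + ω). Forecast the variance as U + (U/α − X + x)² × α/(s/α − x).
3. Compare 1.96 times its square root with the permitted 28 species. Doubling the effort still leaves about ±41, so enlarge the survey substantially or renegotiate.
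4. After fieldwork, recompute from the observed counts and areas, and state that the interval excludes model error.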